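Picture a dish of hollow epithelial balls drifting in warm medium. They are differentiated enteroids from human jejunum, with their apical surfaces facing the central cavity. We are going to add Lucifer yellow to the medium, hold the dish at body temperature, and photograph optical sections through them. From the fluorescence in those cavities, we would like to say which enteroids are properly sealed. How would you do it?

You may want to call the glowing ones leaky, but you would be condemning healthy enteroids. These cultures gather the dye in their lumens with their barriers working. How it gets there remains unsettled. What keeps it there is calcium-dependent junctions, and we can test those.

So we load with 100 µM dye for half an hour at 37°C. We wash three times in clean medium containing calcium, so that incoming dye cannot disguise a loss. We count the share that glow and track them against local background until 90 minutes after dye addition. Alongside, we give another loaded sample 2 mM EDTA for half an hour.

If only the EDTA sample dims, the glowing enteroids were sealed. We haven't excluded subtle injury, and we can't judge the dark ones. If untreated lumens dim too, think of leakage or bleaching.

Different laboratories get different results, so run this comparison yourself. When enteroids left in dye fill only after EDTA, score exclusion. When they hold dye until EDTA lets it out, score retention.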